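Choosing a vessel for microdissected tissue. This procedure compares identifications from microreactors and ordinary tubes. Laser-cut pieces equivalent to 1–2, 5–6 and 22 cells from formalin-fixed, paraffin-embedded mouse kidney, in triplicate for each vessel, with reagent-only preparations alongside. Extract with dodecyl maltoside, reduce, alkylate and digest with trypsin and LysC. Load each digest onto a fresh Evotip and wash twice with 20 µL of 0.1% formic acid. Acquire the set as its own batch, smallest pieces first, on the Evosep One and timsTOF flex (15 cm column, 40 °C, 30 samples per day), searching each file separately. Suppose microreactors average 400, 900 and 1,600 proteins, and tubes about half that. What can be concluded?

With samples this small, peptides lingering from earlier runs could add identifications, but to explain a twofold gap they would have to be plentiful and favour one vessel. Here each digest has a fresh disposable trap, the batch contains only tiny loads, and the smallest run first, so there is little to carry over. Separate searches prevent identifications being transferred between files, and the reagent-only preparations show the background. Carryover is therefore too small to explain the gap, and the rise with tissue amount fits real recovery. Provided the triplicates agree reasonably, microreactors give about twice as many protein identifications as tubes across this range, including about 400 from 1–2 cell equivalents.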